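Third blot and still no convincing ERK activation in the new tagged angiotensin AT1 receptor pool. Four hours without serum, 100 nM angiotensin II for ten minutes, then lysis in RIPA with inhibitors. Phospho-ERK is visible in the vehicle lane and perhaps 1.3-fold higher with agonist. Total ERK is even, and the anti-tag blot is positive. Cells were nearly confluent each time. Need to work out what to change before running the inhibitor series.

My best bet is that high basal ERK activity is masking the response, and ten minutes may miss the peak.

- I'll use cells at about 70% confluence and starve overnight in 0.1% BSA.
- I'll sample at 0, 2, 5 and 10 minutes, adding agonist or matched vehicle gently from a warm 10x stock, since medium changes activate ERK.
- I'll include fresh angiotensin II, a 10 µM losartan pretreatment, and 10 ng/mL EGF for five minutes as a positive control.

If EGF is also weak, I'll revisit starvation, phosphatase inhibitors and blot saturation. If only EGF works, I'll check surface staining and calcium responses, because a positive tag blot doesn't establish functional surface receptor. Sorting the pool or trying untagged receptor is the fallback. The inhibitors can wait for a reproducible response of roughly threefold.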